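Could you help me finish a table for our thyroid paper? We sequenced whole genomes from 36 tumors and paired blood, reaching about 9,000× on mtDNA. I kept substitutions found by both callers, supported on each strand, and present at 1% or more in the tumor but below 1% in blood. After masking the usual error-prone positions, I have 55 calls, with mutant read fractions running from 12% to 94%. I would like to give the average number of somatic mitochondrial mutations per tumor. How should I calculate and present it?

You can count these as they stand. A 1% cutoff causes trouble when it admits a crowd of calls between 1% and 5%, where systematic errors, often seen as surplus T>G changes, can survive deep sequencing and filters like yours. Your lowest call is at 12%. Moving the cutoff to 5% would leave the same 55 variants, so there is no threshold question to settle.

First, tabulate the calls for every patient, keeping tumors with none in the denominator. Then divide 55 by 36, which gives about 1.5 mutations per tumor. Add the median, the range and the proportion of tumors carrying at least one.

For a 95% confidence interval, resample the 36 tumors with replacement a few thousand times, recalculate the mean each time, and take the 2.5th and 97.5th percentiles.

In the methods, state your filters, the masked positions and the observed range of read fractions. Label the result as somatic substitutions detected by bulk sequencing at your stated cutoff, and the table is ready.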